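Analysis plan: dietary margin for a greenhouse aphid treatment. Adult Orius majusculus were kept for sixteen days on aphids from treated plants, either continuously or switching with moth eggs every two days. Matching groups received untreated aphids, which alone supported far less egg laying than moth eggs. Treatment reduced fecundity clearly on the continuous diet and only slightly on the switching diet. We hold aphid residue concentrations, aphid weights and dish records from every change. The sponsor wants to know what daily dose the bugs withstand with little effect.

Dose will be calculated from aphids eaten in each group. Assigning the switching group half the continuous dose could overstate its intake about threefold. Bugs recently fed on eggs appear to wait out two days on their reserves, taking only about a third as many poor prey as bugs that never get anything better.

For each period, we will subtract surviving aphids from those offered, correct for losses in predator-free dishes, and divide by living predator-days. The ratio r is the switching group's feeding rate during aphid periods divided by the continuous group's rate. Relative intake is r × f, where f = 0.5 is the share of time on aphids. Our provisional expectation is 0.3 × 0.5, or 15%, but that rests on narrow evidence and the counts will replace it.

Daily dose will equal aphids eaten per bug per day, averaged over all days, multiplied by residue per aphid and the fraction of each aphid consumed. We will not attribute the milder effect to tolerance if lower intake explains it. Continuous feeding will remain the worst case.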